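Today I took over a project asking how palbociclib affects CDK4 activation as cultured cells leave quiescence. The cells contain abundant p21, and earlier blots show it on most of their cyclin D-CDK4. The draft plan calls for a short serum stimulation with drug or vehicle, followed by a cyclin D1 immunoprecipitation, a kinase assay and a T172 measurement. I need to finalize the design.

My first instinct is that one precipitation will do. CDK4 promotes activation of p21-bound complexes through p21 S130, and most complexes carry p21, so everything should fall together. But those earlier blots describe untreated cells. Palbociclib apparently leaves the active kinase p21-free, where a cyclin antibody still catches it, and my washes should remove the drug. I could see undiminished phosphorylation and activity on cyclin beads while both drop on p21 beads.

First, then, I need an independent measure of inhibition. I will find a G1 harvest time with a DNA-labeling time course and titrate palbociclib against pRb T826 phosphorylation over total pRb in whole lysate.

Next I will use the same lysate for three precipitations, against cyclin D1, cyclin D3 and p21. Each gets a kinase assay and blots for CDK4, cyclin and p21. Two-dimensional gels will separate T172-phosphorylated CDK4 as the most acidic form. I will tabulate that form over total CDK4, and activity over recovered CDK4, keeping the recovered amounts alongside so that normalization cannot hide a shift between pools.

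If cellular phospho-pRb drops while the cyclin beads stay active, I will keep the dose. A decline on p21 beads will support my reading, although it cannot identify the target, because blocking CDK2 or CDK7 does that too.

I want two checks. Roscovitine, present throughout stimulation, should lower cyclin-bound T172 phosphorylation in these p21-expressing cells and show that my assay can register a loss. I will also clear p21 from treated lysate and precipitate cyclin D1 from what remains, expecting to find the active kinase there.

This expectation rests on qualitative work in a single colon carcinoma line, and the idea that drug binding hinders p21 association is unproven. I will recheck if we change inhibitor, extend treatment, use p21-poor cells or overexpress the complexes.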